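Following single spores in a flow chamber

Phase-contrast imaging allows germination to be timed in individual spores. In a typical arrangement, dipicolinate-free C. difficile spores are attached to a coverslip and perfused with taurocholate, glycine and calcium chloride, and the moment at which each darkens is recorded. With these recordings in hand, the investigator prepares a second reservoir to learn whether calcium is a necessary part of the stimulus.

Omit the calcium chloride, but leave that reservoir otherwise untreated. Germination apparently needs low-micromolar calcium, probably as a cofactor, far below signaling levels, so depletion makes a dispensable signal seem essential. Darkening in untreated medium shows that the signal is unnecessary, without establishing calcium independence.

In separate chambers, titrate EGTA from zero to 50 µM, concentrating on 2–10 µM. At the lowest strongly inhibitory dose, compare no addition, EGTA, equimolar calcium, and both. Rescue without stimulation by calcium alone supports a trace requirement, though only indirectly, since EGTA also binds other metals.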